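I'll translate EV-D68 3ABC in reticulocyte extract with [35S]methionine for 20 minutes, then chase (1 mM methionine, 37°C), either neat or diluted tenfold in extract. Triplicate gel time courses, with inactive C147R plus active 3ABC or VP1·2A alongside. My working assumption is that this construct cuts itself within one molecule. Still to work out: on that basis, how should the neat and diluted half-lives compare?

Cleavage within one molecule is first order. Each precursor has the same chance of cutting itself per minute however many others are nearby, so the half-life, ln 2/k, is independent of concentration. Cleavage between molecules depends on protease concentration and would initially slow roughly tenfold on tenfold dilution.

Could dilution alter the rate by changing the precursor's surroundings? That would require a shift in salts, redox conditions, chaperones or crowding, and diluting into extract keeps these essentially constant. The diluted bands will be about ten times fainter and need a longer exposure, but the half-life comes from the fraction of precursor remaining within each series.

C147R mixed with active 3ABC will show any intermolecular contribution, which on my assumption should be small over the chase. With VP1·2A, it should remain uncut at the 3C sites.

The neat and diluted half-lives should therefore be the same within the scatter of the triplicates, with overlapping curves of fraction uncleaved against time.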